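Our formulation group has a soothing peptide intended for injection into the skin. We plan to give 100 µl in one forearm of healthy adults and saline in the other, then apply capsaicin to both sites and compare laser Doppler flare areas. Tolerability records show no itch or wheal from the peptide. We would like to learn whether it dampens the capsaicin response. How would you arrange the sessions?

Devote the first session to the injections alone. Your tolerability records cannot tell you whether blood flow changed. Saline at that volume can produce around 3 cm² of flare, and some drugs enlarge it unnoticed, with 1 mg furosemide roughly doubling it. If your peptide does likewise, its flare could hide real protection against capsaicin. The evidence is sparse and varies by laboratory, so obtain your own figures for the peptide.

Inject peptide and equal-volume saline into opposite arms, ideally at two doses. Image about 25 cm² beforehand and each minute for ten minutes. Count touching pixels around the puncture that exceed the site's baseline mean plus two standard deviations, and convert the count to area. Follow peptide minus saline within each person, see whether it rises with dose, and use its variability to size the main experiment. Add a matched vehicle if your formulation differs from saline.

Then run both injections with and without capsaicin at identical delays. Subtract the peptide's excess without capsaicin from its excess with capsaicin, treating the answer as approximate because the flares overlap.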